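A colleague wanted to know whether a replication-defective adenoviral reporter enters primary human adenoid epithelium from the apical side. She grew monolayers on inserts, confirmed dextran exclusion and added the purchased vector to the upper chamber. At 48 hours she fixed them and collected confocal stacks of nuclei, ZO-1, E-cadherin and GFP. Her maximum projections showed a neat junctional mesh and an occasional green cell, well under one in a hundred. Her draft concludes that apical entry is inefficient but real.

The projections cannot yet support that conclusion. An unpolarized cell perched on the epithelium appears inside the mesh once the stack is flattened. It may offer receptors that polarized cells hide basolaterally, and it causes no dextran leak. Recounting only the top slices would enrich for such cells.

She should reopen the stacks, confirm that they reach above the highest cells, and outline the sheet with GFP hidden. The essential step is to view every positive in XZ and YZ. A cell belongs to the sheet if its nucleus lies among the others and it joins their ZO-1 belt. One above the belt, with monolayer beneath, is overlying. She should report integrated positives as a percentage of integrated cells, listing overlying and uncertain cells separately. If none of N integrated cells is positive, the approximate 95% upper bound is 300/N percent.

Overlying positives would not disprove entry, because epithelia can eject infected cells while staying sealed. She also needs unexposed inserts, earlier fixations and apical washes. Extra overlying cells after exposure, early positives within the sheet and later shed positives would together point to extrusion.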